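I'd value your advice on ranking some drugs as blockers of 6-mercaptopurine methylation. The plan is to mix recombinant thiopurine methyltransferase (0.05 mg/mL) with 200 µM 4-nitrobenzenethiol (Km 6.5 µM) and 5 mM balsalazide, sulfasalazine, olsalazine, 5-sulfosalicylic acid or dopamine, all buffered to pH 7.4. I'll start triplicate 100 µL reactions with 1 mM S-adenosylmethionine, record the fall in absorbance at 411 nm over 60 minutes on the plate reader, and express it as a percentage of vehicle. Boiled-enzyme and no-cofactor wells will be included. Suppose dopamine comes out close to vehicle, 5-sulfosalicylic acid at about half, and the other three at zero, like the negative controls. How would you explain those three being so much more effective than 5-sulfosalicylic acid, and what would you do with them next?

At face value, the three azo-linked salicylates block the enzyme completely, and it is tempting to credit their extra aromatic ring with tighter binding. Could the substitute substrate mislead us? It uses the same active site as 6-mercaptopurine, and at about 30 times Km it would mainly hide competitive inhibitors, so that hardly explains three zeros.

But that azo group also makes them intensely yellow-orange, whereas 5-sulfosalicylic acid and fresh dopamine are essentially colourless. Taking a rough extinction coefficient of a few thousand per molar per centimetre at 411 nm, 5 mM over a 0.3 cm path gives an absorbance of around 4 or more. Your substrate adds only about 0.8. The reader would be at or beyond its limit, giving a flat trace even with fully active enzyme. Your negative controls are flat too, and subtracting a blank cannot recover the signal.

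So those zeros don't establish that the three are more effective. They may well inhibit, since salicylates can, but this run cannot rank them. The 5-sulfosalicylic acid and dopamine results remain interpretable.

Next, I'd inspect the raw absorbances and check whether adding 200 µM substrate to each drug gives the expected increase. Then I'd run dilution series from roughly 200 µM downwards, with matched drug blanks and total absorbance in the linear range. Better still, use 6-mercaptopurine and measure 6-methylmercaptopurine by HPLC or LC-MS, which separates product from dye.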